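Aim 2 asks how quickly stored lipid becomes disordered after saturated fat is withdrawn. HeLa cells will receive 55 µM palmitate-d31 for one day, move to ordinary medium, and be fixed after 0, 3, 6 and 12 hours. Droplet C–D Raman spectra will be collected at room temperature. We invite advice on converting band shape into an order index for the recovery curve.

Review: A rate is only as sound as the measurement of its starting state. If the standards can't imitate that state, change may go unregistered until the sample enters their range, creating a false delay.

Your time-zero droplets will be ordered. Blends of palmitic acid-d31 and oleic acid, the obvious choice, fail to reproduce their band, probably through incomplete mixing. Relying on the liquid blends could hide the first hours of recovery.

Please specify mixtures of the phospholipids DPPC-d62 and DOPC, which reach across nearly all the states found in these cells. Freshly loaded droplets resemble almost pure DPPC-d62. Dry DOPC/DPPC-d62 ratios of 0–8, in half steps, on calcium fluoride, and fit to the interpolated series over 2000–2300 cm⁻¹. Examine time-zero residuals especially, and list droplets peaking below pure DPPC-d62 as out of range, since their disorder will probably be overstated.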